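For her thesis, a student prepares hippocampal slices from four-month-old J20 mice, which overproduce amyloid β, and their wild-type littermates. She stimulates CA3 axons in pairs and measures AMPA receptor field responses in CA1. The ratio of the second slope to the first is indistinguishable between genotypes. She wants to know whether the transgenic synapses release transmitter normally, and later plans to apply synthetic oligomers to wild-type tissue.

**Question 1. Can she conclude that release is normal?**

No, an unchanged paired-pulse ratio (PPR) leaves that open. Release can rise in J20 mice or at low oligomer doses, and fall in APP/PS1 mice or at higher doses. PPR also depends on receptors. If amyloid desensitizes them in advance, the first pulse may cause less additional desensitization, lifting the ratio just as increased release lowers it. This masking account has not been replicated, and whether desensitization ordinarily lowers PPR is disputed, so she must check her own tissue.

**Question 2. Which measurement matters most?**

She should compare the genotypes by FM1-43 unloading or pHluorin imaging. These follow vesicles without relying on postsynaptic receptors, so they deserve more weight if they conflict with PPR.

**Question 3. How can further recordings support that measurement?**

She can block desensitization with 100 µM cyclothiazide in both genotypes, using identical solvent and timing. The drug can also affect release and inhibition, so she measures its own effect against time-matched slices without it. She waits at least 10 minutes for stable responses, checks for population spikes, and records several intervals, including 25 and 50 ms.

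She then calculates PPR = mean second slope / mean first slope. A lower ratio with a larger first response points to more release, and the opposite pattern to less. For synthetic oligomers, she takes a baseline in cyclothiazide, adds peptide or vehicle without removing the drug, and compares the changes after 30 minutes.

To examine masking itself, she reverses the order in fresh slices, adding cyclothiazide last. With Δ as the drug's effect, she tests the interaction ΔPPR(vehicle) − ΔPPR(oligomers). Masking predicts a positive value: controls gain PPR with slight response growth, while treated slices show more growth and little PPR change. Without a rise in control PPR, her data do not support masking.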